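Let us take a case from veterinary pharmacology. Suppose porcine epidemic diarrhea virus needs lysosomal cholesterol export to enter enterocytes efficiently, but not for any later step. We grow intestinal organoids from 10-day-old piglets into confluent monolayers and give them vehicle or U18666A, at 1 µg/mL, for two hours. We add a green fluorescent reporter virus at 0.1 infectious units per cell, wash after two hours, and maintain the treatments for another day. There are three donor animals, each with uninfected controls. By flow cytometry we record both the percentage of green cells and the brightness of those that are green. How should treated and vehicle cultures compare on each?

We would first expect fewer green cells in the treated cultures, with little change in their brightness. U18666A inhibits NPC1, the protein that exports cholesterol from lysosomes, so it should lower the chance that a virus gets in. Once inside, a virus that has no further need of that pathway should replicate and make its reporter normally.

What could undo this is that brightness also depends on how many viruses enter a cell and how long ago they arrived. If control cells each received many particles, blocking entry could dim cells as well as reduce their number. At 0.1 infectious units per cell, however, roughly 95% of the initially infected cells receive just one, and replication then amplifies that genome enormously. We must also allow for spread, since a day is enough for further rounds of infection. Because we keep the drug present, those rounds are hindered too, which tends to widen the gap in percentage. Vehicle cultures may contain more newly infected, dim cells, while slower entry may leave some treated cells a little behind. These timing effects can shift the average modestly, but neither changes the brightness an infected cell can reach.

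The first reading therefore holds. Comparing cultures within each donor, with gates set on its uninfected control, we should find a clearly lower percentage of green cells after U18666A, and broadly similar brightness among those that are green.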